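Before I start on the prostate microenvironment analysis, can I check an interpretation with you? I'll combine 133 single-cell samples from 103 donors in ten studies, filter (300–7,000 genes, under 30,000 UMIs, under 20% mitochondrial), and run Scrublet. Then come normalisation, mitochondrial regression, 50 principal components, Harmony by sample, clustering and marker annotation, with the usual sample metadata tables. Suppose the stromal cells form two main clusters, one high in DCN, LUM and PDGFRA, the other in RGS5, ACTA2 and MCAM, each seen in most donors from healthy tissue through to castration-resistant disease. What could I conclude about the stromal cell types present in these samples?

Let's put the two marker sets side by side. DCN and LUM encode matrix proteoglycans, and together with PDGFRA they point to fibroblasts. RGS5, MCAM and ACTA2 point to mural cells, meaning pericytes and vascular smooth muscle.

Could we be looking at myofibroblasts in that second cluster? ACTA2 alone would allow it, but RGS5 and MCAM, with the fibroblast markers concentrated elsewhere, strongly favour vessel-wall cells. Their presence in healthy tissue fits too. Some ordinary prostatic smooth muscle may cluster with them, which we can resolve using DES, ACTG2 and MYH11 against PDGFRB, NOTCH3 and KCNJ8. That would refine the label without overturning it.

Could processing have made the split? Harmony by sample can blur disease-specific states, but it adjusts the embedding and leaves the gene counts alone. Doublets or ambient RNA would have to produce two coherent, contrasting programmes across most donors, which is implausible when both tend to mix profiles together.

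So we can conclude that the recovered stroma contains two major recurring populations, fibroblasts and mural cells, present from healthy prostate through to castration-resistant disease. These are broad identities, so each may contain subtypes or cancer-associated states, and rarer or poorly dissociated stromal cells may also exist in the tissue. We can annotate the clusters that way, then subcluster each to look for changes with stage.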